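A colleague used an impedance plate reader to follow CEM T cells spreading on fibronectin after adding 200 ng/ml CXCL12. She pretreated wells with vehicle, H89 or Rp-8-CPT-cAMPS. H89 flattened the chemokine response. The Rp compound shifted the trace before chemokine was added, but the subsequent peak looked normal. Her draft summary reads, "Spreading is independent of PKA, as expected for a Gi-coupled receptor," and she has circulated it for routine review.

The shift before chemokine addition deserves attention, because it suggests an antagonist that was working until the stimulus arrived. Rp compounds must compete with cAMP, and although CXCL12 signals through Gi, it lifts cAMP within seconds in this line, partly by way of calcium. The normal peak could therefore reflect uninhibited PKA. H89, acting at the ATP site, would still block it.

I recommend a CXCL12 dilution series that includes 50 to 65 ng/ml, with the same antagonist concentration throughout. Take a reduced dose that retains a clear vehicle peak, and compare responses after subtracting each pretreatment's chemokine-free trace. Show it beside the original dose.

Inhibition there would need two supporting observations. Cell-permeant Ht31, which dislodges anchored PKA, should reduce spreading while its inactive control does not. A PKA biosensor should also respond before spreading begins.

Evidence for competition is indirect, so use the sensor to check whether PKA stays active in antagonist-treated cells at 200 ng/ml. Spreading despite suppressed PKA would point toward H89's other targets. For now, the summary should say "unresolved."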